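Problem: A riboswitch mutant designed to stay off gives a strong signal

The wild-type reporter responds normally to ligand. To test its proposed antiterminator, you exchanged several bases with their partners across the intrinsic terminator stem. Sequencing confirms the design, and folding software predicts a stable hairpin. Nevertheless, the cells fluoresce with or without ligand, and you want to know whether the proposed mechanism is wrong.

Likely cause: The exchanges may have disabled the terminator itself. As few as four at the loop end can do this while leaving complementarity, GC content and the U-tract intact. Why this happens is uncertain, and a stable predicted hairpin does not rule it out.

Remedy: Make smaller changes and check each terminator in isolation.

1. Find the overlap, meaning the terminator pairs whose 5′ bases are also used by the antiterminator.

2. Rebuild from wild type with one exchange, then two, then three, continuing without gaps. Make a separate series from each end, since position affects tolerance. You may have room for only two or three.

3. Remove the aptamer, including the antiterminator's upstream strand, from a copy of every construct. Include wild type and your original bright mutant. This is the decisive control. A disrupted U-tract cannot replace it, because that says nothing about whether your altered stem terminates.

4. Assay these copies alongside the complete switches, growing the latter with and without ligand. Compute readthrough = (F − B)/(C − B). Here F is the isolated terminator's reporter fluorescence, B is the cells' background, and C is the signal from an equivalent construct with no terminator.

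5. Set aside mutants whose readthrough departs appreciably from wild type, relative to replicate variation and the span between the switch's off and on states.

Reading the outcome: A bright switch with a leaky isolated terminator indicates terminator damage, so do not abandon the mechanism on that basis. A bright switch with a sound terminator points to unintended folding involving upstream sequence. A switch that stays low in both conditions, with a sound terminator, supports the antiterminator's role. Rely on the fewest exchanges that achieve this, and confirm that both series tell the same story.

If the problem persists: Alter the antiterminator's upstream strand at positions the aptamer can spare. The counts above have a narrow evidential basis, so let your controls decide. Some terminators may withstand more changes, and strong antiterminators may need more. This advice does not directly cover Rho-dependent or translational regulation.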